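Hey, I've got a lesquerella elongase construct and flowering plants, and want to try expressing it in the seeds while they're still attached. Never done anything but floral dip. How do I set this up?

It depends on the plant. For Arabidopsis or camelina, I'd stay with floral dip, because the seeds are too small to inject reliably. With a seed promoter and DsRed marker, you can analyse fluorescent T1 seeds directly. For larger fruits, try Agrobacterium injection, treating these settings as a starting point.

Tag flowers as they open and choose fruits that are actively making oil. In castor, aim for about 40 days after pollination, since much younger seeds nearly all abort, and still expect to lose half or more. Other species need their own timing. Resuspend an overnight culture to an OD600 of 0.5 (0.2 for castor) in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave it for two hours. Using a 30 gauge needle, slowly inject about 10 to 50 µL, depending on seed size, just beneath the seed coat, which otherwise blocks entry. Castor endosperm takes about 300 µL, with a second hole to release pressure.

Pilot with intron-containing GUS at three fruit ages and stain opened seeds after four days, leaving some until harvest to catch later abortion. Then inject enough to recover about twenty fruits each with elongase and empty vector, keep untreated controls, and harvest at one and two weeks for fatty acid analysis. If delivery fails, try excised embryos, or benthamiana leaves with a 35S version.

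Check your substrate first. If this is LfKCS3, it elongates ricinoleate to lesquerolate, so the host must make hydroxy fatty acids or receive a hydroxylase such as FAH12 too. Silylate the methyl esters before GC to see the product cleanly.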